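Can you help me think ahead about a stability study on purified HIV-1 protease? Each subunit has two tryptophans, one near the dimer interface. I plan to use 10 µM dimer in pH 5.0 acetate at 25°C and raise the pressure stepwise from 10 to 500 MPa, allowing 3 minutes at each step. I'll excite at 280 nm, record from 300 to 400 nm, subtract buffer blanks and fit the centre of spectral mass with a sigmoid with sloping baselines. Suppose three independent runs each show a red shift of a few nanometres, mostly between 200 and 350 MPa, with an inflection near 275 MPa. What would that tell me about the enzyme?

Tryptophan emission moves to longer wavelengths as its surroundings become more polar, typically when a protein loosens and admits water. Pressure also shifts the emission directly by compressing the solvent, but that effect is small, roughly a nanometre over your range, and gradual. Your sloping baselines will absorb it, and it would not produce a step of several nanometres concentrated between 200 and 350 MPa.

Your result would therefore show a reproducible, pressure-induced structural transition that increases the average water exposure of the tryptophans. Its apparent midpoint would be about 275 MPa for 10 µM dimer at pH 5.0 and 25°C, with three-minute steps. The enzyme's structure, as these residues report it, changes little below about 200 MPa.

Dimer dissociation, subunit unfolding or both could produce that transition, since the spectrum combines both tryptophan positions. To assign it, repeat at a tenfold different concentration. A transition involving dissociation should move to higher pressure with more protein, whereas unfolding of already separated monomers should stay put.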